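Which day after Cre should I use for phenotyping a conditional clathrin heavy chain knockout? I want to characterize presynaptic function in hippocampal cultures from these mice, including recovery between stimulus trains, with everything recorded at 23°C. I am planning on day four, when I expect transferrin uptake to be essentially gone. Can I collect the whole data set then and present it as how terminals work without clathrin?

Choose the day by measured clathrin loss, aiming for about 90%, which takes roughly six days. Around day four, about a quarter of somatic clathrin remains. Transferrin uptake is already largely blocked then, yet vesicle retrieval is nearly intact, whereas deeper loss severely slows it. You could therefore miss a major phenotype. Not every lab gets the same result, so run a daily pilot, plotting uptake and retrieval against remaining clathrin. If retrieval fails only at the deep end and wild-type heavy chain rescues it, do your characterization at that depth.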